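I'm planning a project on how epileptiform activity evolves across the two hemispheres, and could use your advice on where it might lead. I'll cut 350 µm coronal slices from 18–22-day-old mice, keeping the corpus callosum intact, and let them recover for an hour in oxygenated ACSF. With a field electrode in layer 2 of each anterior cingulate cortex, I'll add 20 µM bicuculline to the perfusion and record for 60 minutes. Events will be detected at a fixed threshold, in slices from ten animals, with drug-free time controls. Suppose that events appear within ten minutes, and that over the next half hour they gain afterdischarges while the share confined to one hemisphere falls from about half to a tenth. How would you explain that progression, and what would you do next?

Treating bath application as a step change works best for exposed cells, which meet the drug almost immediately. A slice adds a diffusion delay, so slow penetration could masquerade as network change. For a small molecule in 350 µm of tissue, however, the diffusion time constant is roughly one to three minutes, with a few more minutes for bath exchange. Moreover, 20 µM is well above the concentration needed for half-maximal GABA-A block. Wash-in can explain the onset and perhaps the earliest changes, but it would have to be several times slower to explain another half hour of progression.

Fixed-threshold detection assumes that events are clearly separated from noise. If small contralateral responses grew past the threshold, they would be counted as newly bilateral. Disinhibited cortical discharges are usually large and nearly all-or-none, so this is unlikely to explain a fall from half to a tenth, and it would not create afterdischarges. Averaging the opposite channel around early unilateral events would check it.

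The likeliest explanation is therefore a progressive, activity-dependent change in the disinhibited network. Repeated bursts strengthen recurrent excitation or raise excitability, prolonging discharges and making callosal recruitment of the opposite side more reliable.

The next step is to track callosally evoked responses and interhemispheric lags, and to cut the callosum to confirm the route. NMDA receptor blockade applied from the start or only after the progression would help separate induction from expression. Finally, reversibly suppressing bursts during the first 40 minutes of bicuculline would test activity dependence: after release, the progression should begin from its early pattern.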